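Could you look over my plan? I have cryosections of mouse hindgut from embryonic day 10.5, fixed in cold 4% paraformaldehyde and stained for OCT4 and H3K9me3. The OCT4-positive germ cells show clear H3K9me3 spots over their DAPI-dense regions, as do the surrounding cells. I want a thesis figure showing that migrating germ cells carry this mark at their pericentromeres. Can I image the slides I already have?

Yes, go ahead. Routine fixation becomes misleading around day 11.5, when germ cells can look falsely empty of H3K9me3 beside normally stained somatic cells. That situation calls for post-fixing sections for 30 minutes at 37 °C and confirming differences in nuclear spreads. Your embryos are at day 10.5, when this mark needs no extra fixation, and your germ cells visibly stain. Identify them by OCT4, image both cell types at identical settings, check a slide without primary antibody for background, and show the overlap of H3K9me3 with dense DAPI.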